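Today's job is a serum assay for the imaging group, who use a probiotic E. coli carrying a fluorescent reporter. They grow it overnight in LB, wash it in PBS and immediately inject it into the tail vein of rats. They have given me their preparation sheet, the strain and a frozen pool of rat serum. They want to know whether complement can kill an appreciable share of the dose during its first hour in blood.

Is an LB culture the right starting material? It can mislead when the question concerns bacteria escaping from the intestine. Prior growth conditions affect serum sensitivity, and a strain killed after LB may multiply after M9 glucose. For an oral product, I would include minimal medium and try to confirm with uncultured fecal cells.

These bacteria, however, go from LB through a wash and into a vein. The LB-grown cell is exactly what meets complement, so the ordinary assay fits.

1. I will grow the strain according to the group's sheet, with the same aeration and harvest time, because I want to reproduce their dose. Sensitive and resistant controls will be grown alongside it.
2. I will wash the cells twice in PBS and dilute them to about 10⁶ CFU/mL in PBS with calcium and magnesium, then use them promptly.
3. I will thaw the serum, keep half on ice, and heat the other half at 56°C for 30 minutes to inactivate complement.
4. I will mix one part cells with nine parts of each serum and incubate at 37°C, plating serial dilutions at zero and one hour.
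5. For each tube, I will calculate F = CFU(1 h)/CFU(0). A value below one means net killing, a value near one means persistence, and a larger value means growth. Complement's contribution is log₁₀(F in inactivated serum/F in normal serum).
6. I will repeat the assay on three separate days, accepting a run only if the sensitive control dies in normal serum and the resistant control survives.

My report will give survival for the dose as prepared. It will also explain that serum lacks phagocytes, so this result does not measure total clearance from a rat. A minimal-medium arm would describe cells that nobody is injecting, and I have no reason to add one.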